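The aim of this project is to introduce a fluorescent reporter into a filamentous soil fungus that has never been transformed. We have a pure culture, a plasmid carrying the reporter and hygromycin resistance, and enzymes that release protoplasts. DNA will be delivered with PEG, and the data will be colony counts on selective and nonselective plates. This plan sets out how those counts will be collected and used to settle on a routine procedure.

The primary comparison will be the sugar in the STC (sugar, Tris and calcium) buffer and the PEG solution. That choice can change yield by tens of times or decide whether any transformants appear. Neither customary sorbitol nor the sugar that best supports regeneration can be assumed to work.

1. We will prepare separate buffers with mannitol, sorbitol and sucrose. Each 100 mL will contain 20 g sugar, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl (pH 8.0). Mannitol will be near saturation, so we will warm it and check for crystals.
2. Each buffer will be used to make 20%, 40% and 60% PEG4000, giving nine combinations to run in triplicate. The factors must be crossed because the wrong PEG level can conceal the right sugar. We will also include sucrose at 376 g/L to match the 1.10 M of the other sugars.
3. Each reaction will receive 10 µg plasmid and 200 µL protoplasts from one batch, at 2 × 10⁷/mL in the assigned buffer. After 30 minutes on ice, we will slowly add 1 mL of matching PEG solution and wait another 30 minutes.
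4. All reactions will recover overnight in one medium and be embedded in one selective agar.
5. We will choose the combination with the highest mean transformant count.
6. Plating media will be ranked separately by percent regeneration, calculated as 100 × (colonies with osmoticum − colonies without) / protoplasts plated. This ranking will play no part in choosing the buffer.
7. After six subcultures, we will confirm transformants by PCR and fluorescence against the wild type.

Mannitol with 40% PEG is the preferred start in Ilyonectria, but the evidence is narrow and the mechanism unknown. Many fungi do well in the other sugars, so our own counts will decide.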